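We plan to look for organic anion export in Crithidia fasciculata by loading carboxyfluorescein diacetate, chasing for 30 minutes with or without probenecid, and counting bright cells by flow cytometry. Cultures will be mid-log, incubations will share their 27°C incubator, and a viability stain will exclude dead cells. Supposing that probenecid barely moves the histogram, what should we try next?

Best answer: Leakage from dead cells is the usual suspect, but your viability gate removes them.

Notice instead that your assay inherits its conditions from your culture. An inhibitor shows up only to the extent that untreated cells accomplish something in the time allowed, and conditions that suit growth may leave that process slow. If your controls export little dye, they will overlap the blocked cells, and you could dismiss a working pump.

In the related Trypanosoma cruzi, probenecid's effect on epimastigotes is barely visible at 27°C and clear at 37°C, probably because warm controls empty faster. For Crithidia this is only a suspicion.

Test it by loading for 30 minutes and chasing for 30 at 37°C, beside a 27°C arm. Titrate probenecid around 7.5 mM, since 5 mM is insufficient in T. cruzi. Gate each arm on its own vehicle control, and check that your organism survives the warm hour. If temperature was hiding export, the warm histograms should separate.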